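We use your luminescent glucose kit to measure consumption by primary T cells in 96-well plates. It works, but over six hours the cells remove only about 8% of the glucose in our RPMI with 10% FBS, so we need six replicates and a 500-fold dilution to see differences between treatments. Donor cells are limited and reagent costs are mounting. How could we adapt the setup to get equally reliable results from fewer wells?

Lower the starting glucose to about 2.5 mM. Standard RPMI contains 11 mM, so your cells consume roughly 0.9 mM. The same uptake from 2.5 mM would give about 35% depletion, which should make triplicates sufficient.

1. Use glucose-free RPMI with 10% dialysed FBS and add glucose back. Your usual FBS also works if you measure and allow for its glucose. Wash the cells once in this medium before plating.
2. Halve both the culture volume and cell number, keeping at least 50 µL in round-bottom wells, for the same depletion with half the cells. Fill the outer wells with PBS to limit evaporation.
3. Dilute samples about 100-fold, such as 5 µL into 495 µL, to stay near your current assay concentration. Calculate consumption against cell-free medium incubated alongside.
4. Read in white 384-well plates if your reader allows, scaling sample and reagent down together.

First compare 2.5 and 11 mM using one donor, checking that viability and treatment effects hold. Sample at three and six hours to confirm that consumption is roughly linear and glucose stays above about 1 mM. If uptake slows, start at 5 mM.

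If you need to keep standard RPMI, measure lactate instead. It rises from a low background with dialysed serum, making small differences easier to detect, although it reports glycolytic output rather than glucose consumption.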